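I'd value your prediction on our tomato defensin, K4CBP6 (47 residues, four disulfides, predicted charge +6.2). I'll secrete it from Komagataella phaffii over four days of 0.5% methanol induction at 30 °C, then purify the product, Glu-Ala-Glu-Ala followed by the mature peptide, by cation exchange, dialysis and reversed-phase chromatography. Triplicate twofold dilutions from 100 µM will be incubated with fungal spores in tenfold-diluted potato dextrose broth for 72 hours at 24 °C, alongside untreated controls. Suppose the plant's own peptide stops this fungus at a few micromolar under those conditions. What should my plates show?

My first question is whether Glu-Ala-Glu-Ala could stop the peptide folding. In plant defensins the first and last cysteines pair, bringing the termini together, but the N-terminus remains at the surface. Four small, polar or helix-compatible residues can project into solvent without disturbing the core. The yeast secretory pathway also supplies the machinery to form and reshuffle disulfides. Most of the purified material would have to be misfolded to abolish activity across this range, and I think that unlikely, especially after reversed-phase separation.

The charge gives me more pause. Two glutamates reduce the predicted +6.2 to about +4.2, assuming your figure describes the mature peptide alone. Defensins use positive charge to gather at the fungal wall and membrane, so a properly folded product could still be weaker. However, it remains clearly cationic, the loops that usually drive activity are unchanged, and tenfold-diluted broth contains little salt to compete with binding. Starting from a few micromolar, it would need to lose roughly thirtyfold or more in potency to fail at 100 µM. That can't be excluded for an untested fungus, but a loss of one or two dilution steps seems more likely.

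I also consider clipping by yeast proteases over four days. The compact, four-disulfide core should resist this well, and trimming of the extension would only bring the product closer to the natural peptide. An intact mass can confirm the sequence length and the eight-dalton loss expected from four disulfides.

I expect your plates to show dose-dependent inhibition, with clear or nearly clear wells at the upper concentrations, stunted growth near the endpoint, and full growth at the lowest doses and in untreated controls. My rough estimate for the minimum inhibitory concentration is 6–25 µM. A modest shortfall against the plant peptide would point first to the added negative charge.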